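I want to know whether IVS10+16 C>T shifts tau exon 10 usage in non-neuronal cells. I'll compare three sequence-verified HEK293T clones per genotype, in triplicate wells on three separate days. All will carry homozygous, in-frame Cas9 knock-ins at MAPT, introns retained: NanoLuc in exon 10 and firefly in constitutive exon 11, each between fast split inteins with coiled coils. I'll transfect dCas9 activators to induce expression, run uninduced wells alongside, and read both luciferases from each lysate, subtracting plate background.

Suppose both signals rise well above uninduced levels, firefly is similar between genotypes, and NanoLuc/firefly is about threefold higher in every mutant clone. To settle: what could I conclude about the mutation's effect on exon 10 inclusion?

Each luciferase is translated as part of tau and then excised by its inteins. NanoLuc therefore reports translation of messages containing exon 10, while firefly reports total tau translation. Differences in enzyme brightness, stability and excision efficiency affect the raw ratio, but should largely cancel between genotypes because an intronic mutation changes neither protein. If the mutation had no effect on exon usage, stronger induction or better transfection would raise both signals together and leave the ratio roughly unchanged.

The main concern is that the insertions disturb the splicing they report. Inteins remove the reporters from the protein, but the RNA still carries a much enlarged exon 10, which could alter baseline inclusion. However, both genotypes have identical insertions and retain the native splice sites and introns. To create the result artificially, the cassette would have to give an otherwise inert substitution a threefold effect. That is much less likely than the established mechanism, in which +16 C>T weakens the stem-loop that masks the exon 10 5′ splice site. The insertions could change the size of the effect, but are unlikely to explain its direction.

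The ratio could also rise through a falling denominator, a background error or an unusual clone. Similar firefly signals argue against the first, strong induction of both signals makes the second too small, and agreement across three clones per genotype makes the third implausible.

The supported conclusion is that IVS10+16 C>T increases exon 10 inclusion, raising the share of 4R tau roughly threefold in these induced, homozygous HEK293T reporter cells, with little change in total tau output. The effect therefore does not require a neuronal setting. The measurement is a relative change in 4R per total tau, so an absolute inclusion percentage or a 4R:3R ratio would need a full-inclusion calibrator or junction-specific RT-qPCR.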